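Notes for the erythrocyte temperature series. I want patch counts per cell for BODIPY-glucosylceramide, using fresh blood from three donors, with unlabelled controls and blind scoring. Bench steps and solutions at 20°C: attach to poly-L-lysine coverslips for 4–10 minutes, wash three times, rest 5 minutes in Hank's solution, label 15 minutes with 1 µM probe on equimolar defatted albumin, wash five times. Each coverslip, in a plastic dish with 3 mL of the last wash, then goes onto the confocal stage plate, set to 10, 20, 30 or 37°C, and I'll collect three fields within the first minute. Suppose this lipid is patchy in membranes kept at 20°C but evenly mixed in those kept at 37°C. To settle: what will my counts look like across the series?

The stage plate controls its own temperature, and heat reaches the cells through poorly conducting plastic, often across an air gap. Three millilitres of buffer needs about 13 joules per degree, so equilibration will take roughly ten minutes or more. Within the first minute, the cells will probably have moved only a few degrees from 20°C.

My counts will therefore look much the same at all four settings, with patches persisting at nominal 37°C, perhaps slightly fewer by the last field. That nearly flat series would wrongly suggest that the patches are insensitive to temperature. All three donors could agree, and blind scoring would not reveal the error.

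I'll instead exchange the last wash for buffer already at the target temperature, use an enclosed chamber, and put a fine thermocouple beside the cells. An immersion objective will need temperature control too. Once the reading is stable, I'll follow a pilot coverslip until counts stop changing, use that holding time throughout, and plot counts against measured temperature.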